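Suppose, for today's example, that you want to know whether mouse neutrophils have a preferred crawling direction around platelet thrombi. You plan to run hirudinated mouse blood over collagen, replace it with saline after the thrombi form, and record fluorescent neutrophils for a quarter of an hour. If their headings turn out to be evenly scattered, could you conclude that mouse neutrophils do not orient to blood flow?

That conclusion could blame the species for something your protocol did. In hirudinated human blood moving slowly over collagen, healthy neutrophils tend to crawl upstream. Wash the blood out at 200 s⁻¹, or halt the flow, and they become slower and lose that tendency. We cannot assume that mouse cells respond likewise, but you have to rule it out before interpreting scattered headings.

So begin by watching the cells in moving whole blood, with any dyes added directly. Take 100 s⁻¹, the working wall shear rate for human blood, as your starting point, and measure both speed and angle to the flow.

If you find an upstream bias and still want saline, split each of a few healthy samples between two channels at one shear rate. Confirm the bias in both. At ten minutes, change one to saline and the other to more blood, then compare at equal times. A decline in saline alone means that you keep the blood. A decline in both points to time or the changeover. No decline clears saline for that interval. Until it passes, base your claim about mice on tracks recorded in flowing blood.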